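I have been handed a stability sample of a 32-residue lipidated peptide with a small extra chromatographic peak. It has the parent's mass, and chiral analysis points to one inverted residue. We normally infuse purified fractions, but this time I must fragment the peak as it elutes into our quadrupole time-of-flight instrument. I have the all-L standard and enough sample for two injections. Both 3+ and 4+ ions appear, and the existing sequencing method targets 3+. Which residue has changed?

I will target 4+. Fewer mobile protons make 3+ tempting, but it can give a complete ladder without revealing the site. Evidence comes from one peptide on one instrument, so I will first check both charges with a known central epimer. Using repeat spectra at matched, gentle energy, I will divide each intensity by total matched b and y intensity, then subtract the all-L values. The strongest significant gain in doubly charged y(n) suggests residue 32 − n or 31 − n, reported within a three-residue window. Terminal sites may show nothing.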